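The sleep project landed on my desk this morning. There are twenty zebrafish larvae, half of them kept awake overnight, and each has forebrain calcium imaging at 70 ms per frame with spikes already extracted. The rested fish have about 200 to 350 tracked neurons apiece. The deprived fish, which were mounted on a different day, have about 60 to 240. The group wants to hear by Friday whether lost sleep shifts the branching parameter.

My instinct is to feed every cell into multistep regression. But its subsampling guarantee assumes randomly missed spikes, whereas I have fixed cells summed over long frames. That can depress m, especially under about 100 neurons, and fake a sleep effect. So I will first trace m against neuron number, using repeated random draws within each larva. Before unblinding, I will settle on one number where the estimates flatten. My starting guess of 125 is only model-derived. Every fish gets its average at that number, and I will set aside and tally, by group, those lacking enough cells.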